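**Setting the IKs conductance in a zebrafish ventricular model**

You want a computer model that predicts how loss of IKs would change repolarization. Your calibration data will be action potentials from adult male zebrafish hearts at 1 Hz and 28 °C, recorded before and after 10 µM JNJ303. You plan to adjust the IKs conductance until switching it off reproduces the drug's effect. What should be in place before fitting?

**Problem.** That fit could assign another current's role to IKs and distort every prediction. JNJ303 prolongs these action potentials, but 10 µM hardly inhibits expressed zebrafish Kv7.1/KCNE1. It probably hits something else, though KCNE1-poor native channels remain a possibility.

**Action.** Collect different calibration data.

1. Block IKr with 10 µM E4031 for 30 minutes and take a new baseline.
2. Add 100 µM chromanol 293B, maintaining E4031. Record at 10, 20 and 30 minutes, with parallel hearts receiving each drug alone.
3. Check whether percentage prolongation at 80% repolarization (APD80) grows under E4031, and whether mainly phase 3 (APD80 minus APD25) lengthens.
4. Measure block of expressed zebrafish channels at that concentration, and use the measured fraction in the model.

**Limits.** Chromanol's effect roughly doubles under E4031, but that growth is not statistically secure, so do not impose it as a constraint. An undetectable response does not justify zero conductance.

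**Decision.** Fit IKs to the chromanol data if growth, late delay and channel block agree. Otherwise, run predictions over a range of conductances.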